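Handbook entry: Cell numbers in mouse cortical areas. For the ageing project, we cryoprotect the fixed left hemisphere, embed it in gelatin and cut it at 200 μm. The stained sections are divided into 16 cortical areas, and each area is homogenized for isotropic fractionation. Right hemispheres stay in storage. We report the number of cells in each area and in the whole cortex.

Most people would add the areas, but sectioning and microdissection can leave that sum 25-30% low, even without washes or visible loss.

1. Count the opposite cortex unsectioned, because it escapes this handling.
2. Match boundaries and white matter, since mismatches mimic loss.
3. Calculate F = intact total / regional sum for each mouse, because recovery varies.
4. Multiply its regional counts by F before averaging. Report raw counts and F so others can check.

Without an intact side, use about 1.4 and label it borrowed, since evidence for that value is thin.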